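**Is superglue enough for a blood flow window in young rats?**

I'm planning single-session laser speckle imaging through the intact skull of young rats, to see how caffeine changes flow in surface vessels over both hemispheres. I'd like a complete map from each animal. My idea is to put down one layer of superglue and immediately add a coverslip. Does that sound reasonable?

I'd use UV-cured Norland Optical Adhesive 61 (NOA61). In mice, your one-layer method leaves permanent blind patches, which would be holes in your flow map. NOA61 leaves fewer and shows more surface vessels. Expect the same problem in rats, but verify the benefit, especially as even mouse results vary by lab.

Put a little on clean, dry, chemically untreated bone and remove bubbles. Lower a coverslip (10 mm across and 0.13–0.16 mm thick in mice), then fill from the edges. Above all, remove leftover bubbles under magnification, or curing will lock them in. Cover the eyes and cure at 310–330 nm for two to five minutes, stopping when solid to limit heat.

First make about three full-size windows per adhesive on fresh surplus cadavers. After an hour, score the obscured fraction under magnification, blind to adhesive, and ignore differences smaller than the scatter within a method. Confirm that vessels show through the skull in your first live rat. Unless superglue clearly wins, go with NOA61.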